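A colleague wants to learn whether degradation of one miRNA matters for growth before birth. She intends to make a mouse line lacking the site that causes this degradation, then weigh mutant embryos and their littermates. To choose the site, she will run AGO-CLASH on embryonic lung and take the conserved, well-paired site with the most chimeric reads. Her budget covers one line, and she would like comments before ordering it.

Validate several candidates in cells, including ones with few reads, before committing to a mouse. Read counts from embryonic tissue are a poor guide to which conserved, well-paired sites cause degradation in fibroblasts. If she deletes an ordinary binding site, the embryo weights will not answer her question.

She should enrich the library with a biotinylated probe for her miRNA, retain conserved sites with a perfect seed match and extensive 3′ pairing, and choose the three expressed candidates with the most negative energy against the miRNA's 3′ region. That ordering is serviceable, though not demonstrably superior. Experience with counts also varies between labs, so she should include probes for miRNAs with known triggers and see where those triggers rank. If counts recover them, counts can contribute alongside pairing.

In fibroblasts, two CRISPR interference guides should each raise the miRNA without raising its passenger strand. Deleting the site should then raise the miRNA and lessen the effect of removing ZSWIM8. All three candidates may fail, so she should order the line only for a site that passes both tests.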